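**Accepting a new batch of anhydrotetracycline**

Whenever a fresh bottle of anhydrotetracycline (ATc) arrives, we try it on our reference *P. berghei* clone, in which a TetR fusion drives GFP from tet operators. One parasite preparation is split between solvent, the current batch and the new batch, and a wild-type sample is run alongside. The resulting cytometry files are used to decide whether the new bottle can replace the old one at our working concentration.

1. Use the reference clone as its own control. A matched, single-copy TetR-only line is needed when judging whether a fused domain activates transcription, because TetR can produce repressible signal without one. Here the same protein is present in all three portions and only the treatment changes, so the source of the activation cannot favor either bottle.
2. Gate schizonts by DNA content in every file. A different mix of stages could otherwise pass for a difference in potency.
3. Subtract the wild-type mean from each sample's mean, since autofluorescence is not reporter output.
4. Calculate repression for each batch as 1 − (corrected treated signal / corrected solvent signal). This ordinary comparison measures how well the drug closes the switch, which is what we buy it for.
5. Repeat with independent preparations, and accept the bottle if the batches agree within the assay's usual variation. If the new one falls short, remake its stock solution first, because ATc is sensitive to light and weighing errors happen.
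6. Record the batch number, concentration and life stage, since the check covers only the conditions tested.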